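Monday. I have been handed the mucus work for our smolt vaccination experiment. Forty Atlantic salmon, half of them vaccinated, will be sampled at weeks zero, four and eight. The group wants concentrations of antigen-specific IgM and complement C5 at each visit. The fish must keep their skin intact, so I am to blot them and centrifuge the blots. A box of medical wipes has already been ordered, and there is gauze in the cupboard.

I am measuring two proteins, and a wipe need not release them equally. With salmon mucus, wipes tend to give back specific IgM while retaining C5. Gauze behaves the other way round, and cotton loses both. Using wipes throughout might preserve the group ranking while understating every C5 concentration.

That pattern rests on very few products, so I need to check ours. I will scrape about twenty spare fish, including vaccinated ones, and divide each sample into three 300 µL portions. These go into 0.45 µm spin filters containing wipe, a comparable amount of gauze, or nothing. After ten minutes at 13,000 × g and 4°C, I will run both ELISAs with each fish's portions sharing a plate.

Percentage recovery is 100 times the concentration with absorbent divided by the concentration without, both read from a dilution curve. Each protein gets whichever material recovers it well in weak and strong samples alike. If that means two materials, I will confirm they work on live skin, then use separate pieces, fixed positions and separate tubes.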